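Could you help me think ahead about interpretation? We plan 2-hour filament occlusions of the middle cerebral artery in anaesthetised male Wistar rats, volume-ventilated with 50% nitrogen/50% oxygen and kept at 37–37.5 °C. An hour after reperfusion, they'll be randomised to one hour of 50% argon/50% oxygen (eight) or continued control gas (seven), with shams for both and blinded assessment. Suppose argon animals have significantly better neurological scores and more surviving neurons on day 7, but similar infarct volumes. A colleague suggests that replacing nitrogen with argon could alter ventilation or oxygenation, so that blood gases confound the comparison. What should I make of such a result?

I start from the fact that ventilators and flowmeters were designed around air and oxygen, so they can silently depend on gas density, viscosity and thermal properties. Argon/oxygen is roughly 20% denser and 10–15% more viscous than the control mixture. That raises airway resistance modestly, but under volume ventilation the main consequence is slightly higher inspiratory pressure. A typical rodent piston pump displaces the same volume of either gas. A flow-sensing ventilator or mixer does need calibrating for argon, which I can verify by checking delivered volume and oxygen fraction.

How large would a remaining difference need to be? With healthy lungs on 50% oxygen, haemoglobin is essentially saturated in both groups, and even a few percentage points of mixing error would barely change oxygen content. Carbon dioxide would have to shift substantially for one hour's exposure, starting after reperfusion, to change the outcome a week later. With the same tidal volume and rate, I see no reason for such a shift. Arterial samples before and during treatment would document this.

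I also wonder whether unchanged infarct volume contradicts the other findings. After two hours of occlusion, much of the core is already committed to die, and treatment begins three hours after onset. Neurons in the surrounding tissue can still be spared without visibly moving the infarct boundary. Filament infarcts also vary enough that groups of seven and eight could miss a moderate reduction in volume.

I would take the result as preliminary evidence that delayed argon improves neuronal survival and neurological function at day 7, without demonstrated infarct reduction. Blood gas confounding is unlikely with matched oxygen and volume ventilation. I would proceed as planned and expect the extra surviving neurons to lie mainly at the infarct border.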